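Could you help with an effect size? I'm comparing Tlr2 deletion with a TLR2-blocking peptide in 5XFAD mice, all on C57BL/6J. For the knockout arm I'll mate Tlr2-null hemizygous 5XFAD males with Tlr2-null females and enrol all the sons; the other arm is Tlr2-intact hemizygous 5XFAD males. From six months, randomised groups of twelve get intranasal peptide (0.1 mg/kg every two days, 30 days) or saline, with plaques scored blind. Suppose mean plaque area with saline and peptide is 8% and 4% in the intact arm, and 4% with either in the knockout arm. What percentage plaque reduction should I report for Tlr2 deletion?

The obvious calculation compares the saline groups: a fall from 8% to 4% is a 50% reduction. That requires both groups to consist of mice carrying the 5XFAD transgenes.

The breeding plan does not provide this. A hemizygous father mated to non-transgenic females passes the co-integrated, autosomal transgenes to about half his sons. Every son will be Tlr2-null, but enrolling them all means that roughly six in each group of twelve will be non-carriers with essentially no plaques. The intact arm consists entirely of carriers. Randomisation and blind scoring cannot remove that difference.

The dilution is large enough to explain the whole apparent effect. If half the knockout mice score zero and the group averages 4%, the carriers average 8%, exactly like the intact saline group. The actual carrier count matters: five carriers out of twelve would imply 9.6%, and seven would imply about 6.9%. Nearly all twelve would have to be carriers for a reduction near 50% to hold, which is very unlikely.

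The peptide's lack of effect in the knockout arm does not rescue the deletion result. It is compatible with a peptide that needs TLR2 to act, but does not show that lifelong deletion lowers plaques, since compensation could make deletion and short-term blockade behave differently. That comparison also rests on only about six carriers per group.

The 50% figure should therefore not be reported for deletion. The best estimate from these numbers is about 0%, pending genotyping. Genotype the sons, using stored tissue if necessary, and calculate the reduction as 100 × (1 − mean plaque area of saline-treated knockout carriers ÷ 8). If enrolment has not begun, breed about 48 sons to obtain 24 confirmed carriers. The peptide's 50% reduction within the intact arm stands.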